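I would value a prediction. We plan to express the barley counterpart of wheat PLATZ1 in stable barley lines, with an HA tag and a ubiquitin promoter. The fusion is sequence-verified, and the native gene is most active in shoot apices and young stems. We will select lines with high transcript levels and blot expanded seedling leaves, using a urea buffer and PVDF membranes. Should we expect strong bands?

An out-of-frame tag would be many people's first thought, but your sequencing excludes it.

The less secure step is going from a high rate of supply to a large amount on hand. That follows only if removal is slow enough. Yeast researchers meet this when a mutant frees extra protein from prion aggregates and the soluble pool still fails to rise, because the aggregates go on taking it up.

In your plants, abundant RNA provides the supply, and proteolysis may cancel it. I would therefore be prepared for faint or empty lanes, even from lines worth keeping. Tagged wheat PLATZ1 can be undetectable in expanded leaves, apparently because the proteasome destroys it, yet it accumulates where the native gene is most active. The evidence is limited, so barley needs its own test.

Grow extra transgene-positive siblings, and dissect apices with their unelongated nodes at about four leaves, or take stems just beginning to elongate. Blot these beside leaves and matching nontransgenic tissues, then compare lines at one stage in the tissue that succeeds. Urea cannot restore protein lost before harvest, so pursue blank leaves in living protoplasts from the stable lines. Give them 50 µM MG132 or DMSO, and sample at zero, two and four hours, looking for a band that depends on the inhibitor.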